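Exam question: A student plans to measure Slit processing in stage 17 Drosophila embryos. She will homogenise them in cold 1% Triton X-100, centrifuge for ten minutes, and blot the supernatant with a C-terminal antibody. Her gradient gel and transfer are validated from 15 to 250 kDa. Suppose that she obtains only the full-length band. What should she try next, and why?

Model answer: One might first suspect that a small fragment ran off the gel or through the membrane, but the validated range makes that unlikely. The weaker point is that part of the sample is discarded before anything is measured. Fragments of an extracellular protein need not share the solubility of the intact molecule, so centrifugation can remove one form selectively. If Slit's C-terminal fragment sediments while full-length Slit stays dissolved, she will underestimate processing, or attribute to degradation a loss that occurred at the bench.

The absent band cannot by itself measure cleavage. For unexplained reasons, laboratories get different results: a clear band near 80 kDa without collagenase, or one near 40 kDa that appears reliably only after digestion. She must establish what happens in her own hands.

She should examine both sizes, and probe for the N-terminal fragment near 150 kDa, which indicates cleavage independently. If neither C-terminal band is present, she should extract the detergent pellet in hot SDS and test for matrix retention. For that, she dissociates about 75 embryos in 500 µL of M3 medium with about six strokes of a loose Dounce pestle, spins at 4,000 × g for five minutes, and keeps the medium. Washed cells in 20 µL of PBS receive 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, while a matched sample receives none. After another spin she blots medium, supernatants and lysed pellets. A digestion-dependent band would be consistent with retention, provided she confirms that the enzyme does not produce it from soluble full-length Slit.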